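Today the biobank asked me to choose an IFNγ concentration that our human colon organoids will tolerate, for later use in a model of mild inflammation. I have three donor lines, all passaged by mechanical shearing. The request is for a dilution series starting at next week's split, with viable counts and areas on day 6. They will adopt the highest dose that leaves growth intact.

Each organoid I count starts as a torn fragment that must first establish and then expand. IFNγ in the seeding medium can interfere with establishment, making me reject a dose that recovered tissue tolerates. Mouse small-intestinal fragments are vulnerable to just 0.25 ng/mL straight after disruption, though not 90 minutes later. Dividing by vehicle won't help, because the damage depends on both wounding and cytokine.

So I'll seed pooled fragments without cytokine, allow every well 24 hours, and take a starting count before applying the dilutions. I'll refresh after two days and withdraw after four. Five days can cost stem cells, although four isn't guaranteed safe.

I can't assume that mouse timing transfers to human lines. First I'll try a low dose immediately and after the rest, each beside vehicle, and calculate viable organoids per fragment seeded. If both schedules lose organoids, I'll try a longer rest or less cytokine. Some toxicity may remain at the top of my series, since 5 ng/mL can harm human colon organoids even after recovery.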